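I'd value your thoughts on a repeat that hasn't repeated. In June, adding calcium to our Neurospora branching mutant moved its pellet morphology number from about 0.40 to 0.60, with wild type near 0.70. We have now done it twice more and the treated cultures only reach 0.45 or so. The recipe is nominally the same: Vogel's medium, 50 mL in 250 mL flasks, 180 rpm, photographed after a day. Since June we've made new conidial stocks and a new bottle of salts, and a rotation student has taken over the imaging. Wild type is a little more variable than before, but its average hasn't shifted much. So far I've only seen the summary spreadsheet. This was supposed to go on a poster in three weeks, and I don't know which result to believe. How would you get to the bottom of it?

I'd provisionally trust the two repeats, but check the imaging first, since thresholding can affect hairy mutants more than wild type.

1. Get the raw images from all three runs and analyse them blind with identical settings, checking outlines and untreated controls. If the gap disappears, standardise the analysis. If lighting or zoom differs, photograph one culture both ways. Compare aspect ratio and solidity separately too, since patchy outgrowth of healthy hyphae can lower solidity and hide improved roundness in the score.
2. If the pellets really differ, suspect the conidia, then the salts. Check counts, germination and stock age, and remake cloudy salts. Calcium can precipitate with phosphate, so add it after autoclaving.
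3. Next week, cross old and new stocks with old and new salts, with and without calcium, in triplicate, alongside wild type. Use fresh preparations if June's are gone.

If it remains unresolved, show all three runs on the poster with their untreated controls.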